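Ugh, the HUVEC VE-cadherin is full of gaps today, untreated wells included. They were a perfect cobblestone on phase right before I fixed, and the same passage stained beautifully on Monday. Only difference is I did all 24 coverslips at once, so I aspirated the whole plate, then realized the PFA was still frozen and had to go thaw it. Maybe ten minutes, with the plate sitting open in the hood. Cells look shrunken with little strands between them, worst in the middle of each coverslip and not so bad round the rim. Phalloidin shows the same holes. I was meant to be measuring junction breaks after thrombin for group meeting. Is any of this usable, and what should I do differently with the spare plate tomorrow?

They almost certainly dried out before fixation. Ten minutes drained in hood airflow shrinks cells and leaves those strands, and the rim fares better because the meniscus keeps it wet.

I wouldn't quantify any of it, even the rims, because drying gaps mimic thrombin gaps. For group meeting, use Monday's images as the baseline and add tomorrow's if they're ready.

For the spare plate:

- Have 4% PFA thawed and at room temperature or 37°C before you add thrombin.
- Stagger treatments in groups of four to six wells, each with an untreated control, so exposure times match.
- Aspirate one well at a time and add fixative within seconds, down the wall. Alternatively, add an equal volume of 8% PFA straight to the medium, using the same method throughout.
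- Skip the rinse before fixing, or use warm PBS with calcium and magnesium, since VE-cadherin needs calcium.
- Fix for 10 to 15 minutes and keep the coverslips wet through staining. If anything holds you up, leave the liquid on.

Fix one untreated coverslip first and check it on phase before starting the thrombin. If it's still cobblestone, carry on. If it has gaps despite staying wet, switch to fresh PFA and check that the buffer is 1x.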